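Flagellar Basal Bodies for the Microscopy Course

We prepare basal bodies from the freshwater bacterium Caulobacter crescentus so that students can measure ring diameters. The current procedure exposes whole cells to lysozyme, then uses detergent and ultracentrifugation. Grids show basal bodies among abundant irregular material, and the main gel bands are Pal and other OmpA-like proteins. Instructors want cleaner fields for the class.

1. Lyse with detergent first, clarify, and pellet at high speed. This exposes wall fragments, which can survive whole-cell digestion and probably hold the contaminants together.
2. Resuspend in detergent buffer with 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme for 15 minutes at 37 °C, so that the accessible peptidoglycan is cut.
3. Spin at 140,000 × g for 40 minutes and keep the pellet, because freed proteins should stay in solution.
4. Check purity and ring integrity against the old procedure on a split sample, since the benefit is unproven in this organism.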